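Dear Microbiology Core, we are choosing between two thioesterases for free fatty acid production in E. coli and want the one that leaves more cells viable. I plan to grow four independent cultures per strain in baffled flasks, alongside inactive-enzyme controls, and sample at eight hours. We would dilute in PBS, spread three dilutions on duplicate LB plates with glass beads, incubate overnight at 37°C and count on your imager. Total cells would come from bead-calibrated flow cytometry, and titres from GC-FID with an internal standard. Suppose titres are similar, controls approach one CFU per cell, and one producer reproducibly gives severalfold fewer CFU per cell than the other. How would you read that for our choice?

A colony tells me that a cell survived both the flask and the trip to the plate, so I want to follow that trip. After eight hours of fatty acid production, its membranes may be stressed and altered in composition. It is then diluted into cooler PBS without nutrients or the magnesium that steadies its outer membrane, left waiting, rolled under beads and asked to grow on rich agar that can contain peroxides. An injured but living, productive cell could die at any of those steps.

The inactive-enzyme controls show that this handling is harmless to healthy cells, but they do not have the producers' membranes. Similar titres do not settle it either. But before I count a missing colony as a death anywhere along that trip, has the cell had time to show itself? Damaged cells often pause for repair before dividing, and the imager sees only colonies large enough by morning. Different thioesterases can stress membranes differently, so one strain's survivors could lag much longer. That would give a reproducible gap, and might even make the better survivor look worse. Ordinary prompt plating limits handling losses but does nothing about this delay, and a membrane dye would not tell me which cells can regrow.

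I would not choose yet. I would mark the overnight colonies, keep every dilution at room temperature without letting it dry, and recount daily for about a week. Once both strains have gone two days without new colonies, I would rank them on final CFU per cell.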